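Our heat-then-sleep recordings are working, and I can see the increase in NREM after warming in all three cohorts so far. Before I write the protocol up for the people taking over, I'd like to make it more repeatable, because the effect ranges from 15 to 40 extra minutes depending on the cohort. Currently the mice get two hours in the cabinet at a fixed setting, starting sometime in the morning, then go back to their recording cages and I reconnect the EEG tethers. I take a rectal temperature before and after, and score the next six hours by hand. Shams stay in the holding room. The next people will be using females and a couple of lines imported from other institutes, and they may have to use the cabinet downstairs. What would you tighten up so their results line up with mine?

Standardise the body temperature reached first, since a fixed setting heats different sexes, lines and cabinets differently.

1. Define a core temperature and duration from your best cohorts, plus a stopping limit. Track it by telemetry or transponder, because two rectal readings miss the plateau.
2. Start within 15 minutes of a fixed time after lights-on, as sleep pressure falls through the morning.
3. Give shams the same transfer, probing and reconnection, using an unheated cabinet. Habituate everyone and fix the reconnection delay.
4. Measure temperature and humidity in both cabinets, and pilot each new line and sex against your current mice. Your setting could overheat another strain, even one that rests cooler, so start unfamiliar backgrounds about 5°C lower and step up as body temperature levels off. Record oestrous stage.
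5. Use a counterbalanced heat and sham crossover, a week apart, scored blind with shared example recordings.

Have your successors reproduce one cohort before changing anything, expecting some spread to remain.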